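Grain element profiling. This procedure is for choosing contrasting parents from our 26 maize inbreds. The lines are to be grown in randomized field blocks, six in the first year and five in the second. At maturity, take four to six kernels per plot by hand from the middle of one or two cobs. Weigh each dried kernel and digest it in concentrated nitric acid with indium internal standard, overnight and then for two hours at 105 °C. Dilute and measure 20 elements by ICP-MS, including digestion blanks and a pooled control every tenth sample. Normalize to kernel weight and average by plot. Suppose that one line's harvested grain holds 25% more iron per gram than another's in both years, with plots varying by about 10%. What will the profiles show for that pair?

The first question is whether the iron reaches solution. As rough figures, a 250 mg kernel at 20 µg/g holds 5 µg of iron, against 6.25 µg for an equal kernel of the richer line. Each also contains about 9 mmol of carbon, whose complete oxidation would consume 12–37 mmol of nitric acid. A typical 2.5–3 mL portion supplies 40–47 mmol, and releasing iron does not require complete oxidation. Overnight soaking and two hours of heating should break down the starch and free phytate-bound iron. Any remaining oil holds little of it. Indium cannot report incomplete extraction, but erasing the contrast would require recovery to be 20% lower specifically in the richer line, which is unlikely.

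Background is the next consideration. Dilution to roughly 50–100 mL gives 50–100 µg/L of iron, comfortably within the working range. Argon oxide overlaps iron-56, but ordinary collision-cell operation and clean reagents should leave a background of a few µg/L or less. The blanks correct for this, and the difference sought is about 12–25 µg/L.

Finally, a few mid-cob kernels must represent the harvest. Kernel position and germ proportion can affect concentration, but sampling the same position in both lines cancels most positional bias, while an inherited difference in germ proportion is part of the real difference per gram. With 10% variation among plots, the standard error of the difference is roughly 6% in each year and a little over 4% across all eleven blocks. The contrast is therefore nearly four standard errors per year and about five overall, leaving room for some additional kernel sampling noise.

The profiles should show the richer line with about 25% more iron per gram, for example 25 against 20 µg/g, and the same ranking in both years. The pooled estimate will probably fall between roughly 15% and 35%, supporting the pair as contrasting parents for iron.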